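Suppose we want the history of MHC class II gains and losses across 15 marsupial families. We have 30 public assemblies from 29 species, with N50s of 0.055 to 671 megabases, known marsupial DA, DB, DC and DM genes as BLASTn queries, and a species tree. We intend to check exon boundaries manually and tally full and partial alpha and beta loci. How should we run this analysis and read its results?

Our N50s span roughly 12,000-fold, so could fragmentation mimic loss? Even 55 kilobases exceeds a typical class II gene, and BLASTn detects isolated exons. Breaks may blur copy numbers, but are very unlikely to erase every alpha and beta exon across independently assembled relatives. We therefore search all assemblies identically, curate exons, assign loci using gene trees, and tally full and partial copies separately before mapping changes onto the species tree. We read absence shared across a lineage as loss, checking the flanking region in its best assembly, and clusters of closely related copies as duplication. Only changes resting on a single poor assembly remain provisional.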